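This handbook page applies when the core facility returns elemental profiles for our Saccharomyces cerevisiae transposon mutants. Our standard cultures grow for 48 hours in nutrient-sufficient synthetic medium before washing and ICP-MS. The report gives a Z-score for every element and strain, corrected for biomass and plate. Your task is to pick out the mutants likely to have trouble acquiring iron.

1. Select molybdenum scores above about 3.5, because defective uptake can raise Mo while Fe, Cu, Co, Mn and Zn appear unchanged.
2. Add Fe or Cu scores below −3.5, because some conditions reveal those decreases.
3. Verify the signals in FET3 and CTR1 deletions, because only one synthetic-medium screen supports the Mo-only profile.
4. Try iron and copper rescue first, because high Mo suggests iron deficiency, which copper shortage can cause.
5. Check glycerol growth with and without supplements, because mitochondrial dysfunction is the leading alternative.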